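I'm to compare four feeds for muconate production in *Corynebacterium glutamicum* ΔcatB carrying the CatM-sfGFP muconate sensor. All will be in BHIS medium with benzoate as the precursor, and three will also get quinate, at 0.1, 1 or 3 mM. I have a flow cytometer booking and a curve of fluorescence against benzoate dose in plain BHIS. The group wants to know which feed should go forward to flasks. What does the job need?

My existing curve won't do for the mixtures. In this strain and medium, as little as 0.1 mM quinate raises the sensor's response to benzoate. Quinate has no known route to muconate, so I expect a quinate-only control to sit at background and give no warning. I have to test the compounds together as well as apart.

1. I'll dilute an overnight BHIS culture 100-fold and grow it at 30°C to an OD600 of about 0.6. Each deep well gets 180 μL of culture and 20 μL of inducer, then shakes at 1000 rpm and 30°C for about 16 hours.
2. I'll dilute about 30-fold in PBS and read per-cell fluorescence, F, at 488/530 nm.
3. With that assay, I'll titrate each compound at 0, 0.1, 1, 3 and 10 mM, and pick a benzoate dose that leaves growth intact and the sensor unsaturated. Above about 1 mM, benzoate can reduce both signal and cell density.
4. For each quinate dose, I'll run replicates with nothing, benzoate, quinate and both, and calculate E = (F_both − F_quinate)/(F_benzoate − F_none). Benzoate-only calibration applies only where quinate alone gives background and E is 1 within replicate scatter.
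5. To remove the enhancement, I can delete qsuB. At 3 mM of each compound, that abolishes it and leaves the benzoate-only response similar. Any chorismate sensor would then need recalibrating, since the deletion raises its response to quinate. If the group needs qsuB intact, I'll first try calibrating at each feed's quinate concentration.

The costly mistake would be to declare the brightest feed the winner, because brighter co-fed cells need not be making more muconate. I'll use fluorescence for a shortlist, measure muconate in those cultures by HPLC, and send the feed with the highest titer to flasks.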